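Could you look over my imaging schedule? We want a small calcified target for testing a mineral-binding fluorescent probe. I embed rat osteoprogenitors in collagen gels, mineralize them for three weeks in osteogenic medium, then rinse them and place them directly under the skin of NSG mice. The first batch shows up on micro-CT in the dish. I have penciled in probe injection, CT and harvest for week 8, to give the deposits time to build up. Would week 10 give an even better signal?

Move the probe injection and harvest to week 3 or earlier, or add BMP-2 at implantation if you need a late target. Your protocol includes no osteoinductive factor, and without one, mineral formed in culture can disappear under the skin. Waiting may leave the probe nothing to bind, so a good probe would look like a failure. As a starting assumption, expect detectable mineral in weeks 1 to 3 and little or none from about week 5.

1. Decide about BMP-2 first. Add it if the target must last or must contain trabecular bone or marrow. Host cells may then contribute mineral, so verify its origin if that matters. When borrowing a published schedule, follow the arm whose BMP-2 treatment matches yours.

2. Help early visibility by adding a supersaturated calcium and phosphate treatment for the first three days of osteogenic induction. Some of that mineral may be a chemical precipitate. Confirm visibility by CT before implanting, remembering that a bright gel can still resorb.

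3. Run a small pilot, with a baseline scan at implantation and weekly scans through week 5. Use one fixed threshold and a hydroxyapatite phantom.

4. For every scan, calculate mineral content as mineralized volume × mean mineral density. Divide by that implant's baseline content to get retention.

5. Without BMP-2, scan the main cohort at weeks 1, 2 and 3. Finish probe imaging and harvest by week 3, or sooner if pilot retention has already fallen substantially.

6. Confirm mineral in the explants by histology.

The evidence for this window is thin and comes from human cells in gelatin methacryloyl. It gives no peak week or expected Hounsfield value. Mineralized collagen can still hold mineral at four weeks without forming true bone, so let the pilot settle the timing for your cells and gel.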